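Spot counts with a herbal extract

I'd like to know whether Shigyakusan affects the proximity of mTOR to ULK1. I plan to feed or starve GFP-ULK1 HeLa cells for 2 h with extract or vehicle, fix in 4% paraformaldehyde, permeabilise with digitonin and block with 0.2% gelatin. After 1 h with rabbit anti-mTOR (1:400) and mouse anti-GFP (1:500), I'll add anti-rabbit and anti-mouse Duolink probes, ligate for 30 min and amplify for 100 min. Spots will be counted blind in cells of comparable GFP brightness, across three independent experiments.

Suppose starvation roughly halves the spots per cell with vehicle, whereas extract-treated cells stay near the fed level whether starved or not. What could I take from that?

Let's follow a spot from its source. We fix mTOR and GFP-ULK1 in place, open the cell with digitonin, and attach the antibodies. Only when both probes lie within roughly 40 nm can we ligate a circle and amplify it into something countable.

Could stray probes or a single primary make spots? Some will arise that way, but both probes must still meet, and a constant background would shrink the starvation effect. To fake protection, the extract would have to add background equal to about half the fed count, and only in starved cells, since fed counts stay unchanged. That is unlikely. Single-primary controls and GFP-negative cells would establish the floor.

Could we instead be losing target along the way? Fixation precedes permeabilisation, which limits washout, and matching GFP brightness largely accounts for ULK1 abundance. The fall with vehicle also agrees with mTORC1 releasing ULK1 during starvation.

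We can therefore conclude that Shigyakusan largely prevents the starvation-induced fall in proximity between mTOR and GFP-ULK1 in these cells, with little effect when they are fed. This fits continued association with mTORC1, although proximity does not establish direct binding or kinase activity. Blotting for ULK1 phosphorylation at Ser757 (human Ser758) would test whether the inhibitory signalling persists too.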